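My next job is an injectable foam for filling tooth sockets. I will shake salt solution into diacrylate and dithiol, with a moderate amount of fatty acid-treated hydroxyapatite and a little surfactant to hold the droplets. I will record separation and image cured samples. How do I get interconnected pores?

Pore connection in these foams depends on when the surfactant enters. Shaking it in, diluted with monomer, just ahead of the final water portion gives a stable emulsion that cures open. I can't assume premixing will do: on early evidence, surfactant first means no stable emulsion, and surfactant last means closed pores.

Since other labs' findings are mixed, I'll run all three timings with identical doses and shaking. A stable batch can still cure closed, so I'll inspect fracture faces for windows and keep the simplest timing that passes both checks.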